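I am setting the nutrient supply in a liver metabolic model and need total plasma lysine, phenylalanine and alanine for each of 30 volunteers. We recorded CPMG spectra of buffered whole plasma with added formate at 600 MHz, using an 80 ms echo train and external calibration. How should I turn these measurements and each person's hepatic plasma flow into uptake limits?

Normally you would multiply concentration by flow, but CPMG hides protein-bound signal, potentially halving your lysine limit. Rapidly exchanging binding also widens each peak, which lets you estimate the loss.

Measure half-height widths in Hz in each spectrum and in matched protein-free standards. Subtract formate's sample-minus-standard difference, which reflects shimming, from each metabolite's sample-minus-standard difference. Multiply the concentration by 1 + 0.567 × that remainder, and only then by flow. This coefficient was obtained on a single instrument at your settings, so verify it with a few methanol-extracted aliquots.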